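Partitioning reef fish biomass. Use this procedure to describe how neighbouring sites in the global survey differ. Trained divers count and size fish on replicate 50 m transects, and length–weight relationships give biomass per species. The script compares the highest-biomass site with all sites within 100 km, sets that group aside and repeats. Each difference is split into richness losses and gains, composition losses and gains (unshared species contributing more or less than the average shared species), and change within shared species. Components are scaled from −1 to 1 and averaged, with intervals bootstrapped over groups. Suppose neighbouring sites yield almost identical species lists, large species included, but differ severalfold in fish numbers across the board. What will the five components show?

The partition assigns biomass to richness or composition only through species recorded at one site and not the other. Everything else falls into the shared-species term, whether it reflects fish number or size.

Equal transect effort does not guarantee equal detection, because a sparse site yields fewer individuals and rare species can be missed, mimicking losses. That error would not cancel between sites. To change the outcome, however, the missed species would have to carry much of the biomass gap, and here the recorded lists almost match, large species included.

The reference also differs in having been selected as the maximum, so a chance encounter with a school can inflate it. Bootstrapping over groups does not remove this bias. It may exaggerate the gap somewhat, but is unlikely to create a severalfold difference across nearly all species.

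Change within shared species will therefore be strongly negative and account for nearly the whole difference, while richness loss, richness gain, composition loss and composition gain will all lie near zero. With similar fish sizes, a fourfold drop in numbers removes roughly 75% of reference biomass. The shared term would then be about −0.75 if scaled to that biomass, or near −1 if scaled to the largest component.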